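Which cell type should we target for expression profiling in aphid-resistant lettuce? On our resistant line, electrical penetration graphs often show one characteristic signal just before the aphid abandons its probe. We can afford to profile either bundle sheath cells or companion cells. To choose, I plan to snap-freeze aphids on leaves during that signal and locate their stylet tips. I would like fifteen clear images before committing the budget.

Most people would first tip liquid nitrogen right over the aphid, expecting the fastest freeze. Unfortunately, that tends to knock it loose and take the stylets with it, leaving no tips on which to base your choice.

Use the leaf as a shield. Fix the leaf and the gold wire to the same rotatable support, let the aphid settle, and invert the support so that the insect is suspended below. At your signal, pour from above onto the opposite surface with the recorder running. Bury the leaf immediately in powdered dry ice and move it to equally cold 95% ethanol for processing.

Budget 30 to 45 freezes and some spares, because half to two thirds will probably still lack stylets. Count a specimen only if the signal lasted until freezing and the tips are visible. Mark unidentifiable cells as uncertain, and choose your target from the clear cases.

The support for this approach is practical experience on thin melon leaves. Fleshy lettuce ribs may freeze too slowly, so check retention and cell preservation on your material first.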